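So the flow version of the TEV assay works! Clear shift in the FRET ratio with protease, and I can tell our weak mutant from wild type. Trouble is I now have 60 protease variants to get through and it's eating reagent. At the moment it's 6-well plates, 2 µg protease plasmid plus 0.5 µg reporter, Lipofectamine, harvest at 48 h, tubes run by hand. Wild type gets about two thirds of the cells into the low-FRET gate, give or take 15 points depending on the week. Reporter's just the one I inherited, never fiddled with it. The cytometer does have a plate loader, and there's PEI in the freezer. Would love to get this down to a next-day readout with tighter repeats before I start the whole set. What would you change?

I'd check the reporter's sequence first. Only two thirds shifting after 48 h with that much protease suggests slow cutting, which magnifies differences in transfection. A TEV site right against a fluorescent protein can stay largely uncut, probably through poor access. If yours is cramped, use ENLYFQG, keeping that glycine, followed by a charged spacer of about ten residues, such as FLAG plus two glycines. This may allow next-day cutting with much less plasmid, but the gain depends on the reporter, so compare old and new at the same low protease dose. Replacing a slow-maturing fluorophore could also help.

Then move to 96-well plates and control dose more tightly, since variable co-transfection probably feeds your weekly swings. Put a far-red marker on the protease plasmid, such as 2A-linked miRFP670, so you can compare variants at matched expression. If recloning 60 is too much, co-transfect a marker plasmid.

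Assuming HEK293T, seed about 20,000 cells per well and transfect the next day with 100 ng DNA and 0.3 µg PEI, using master mixes. Pilot wild type, your weak mutant and dead protease at protease-to-reporter ratios of 4:1, 1:1 and 1:4, reading at 24 and 48 h. Pick the 24 h condition that separates them best without saturating wild type, going lower if the new reporter needs it. If PEI is too slow, Lipofectamine is cheap at this scale. If repeats remain noisy, make a stable reporter line.

Run triplicates on two separate days, with wild type and dead protease on every plate. Gate on a fixed expression window and normalise the median FRET ratio to those controls, which is steadier than percent in a gate. Resuspend in buffer with 2 mM EDTA and turn on loader mixing to limit clumping and settling.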